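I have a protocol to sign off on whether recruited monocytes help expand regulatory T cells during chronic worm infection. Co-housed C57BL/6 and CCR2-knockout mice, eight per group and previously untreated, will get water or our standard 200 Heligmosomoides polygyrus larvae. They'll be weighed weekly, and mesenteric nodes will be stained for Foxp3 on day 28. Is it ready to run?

Our dose earned the name "standard" in intact animals, and we're carrying it over to impaired ones. An insult that normal hosts absorb quietly can be lethal when part of the damage response is missing, leaving nobody to measure later.

These larvae grow in the gut wall and then break out, nearly three weeks before our staining. I could end up with no infected knockouts, or with an unusually resilient few whose T cells I'd mistake for typical of the genotype.

Specifically, unvaccinated CCR2 knockouts can die with intestinal bleeding on days 7–9 at this dose. Vaccinated knockouts survive and clear the worms, but ours have no such immunity, and providing it would remove the chronic infection we want. The evidence is thin and the mechanism untested, so I can't predict our colony's rate.

I won't sign yet. We'll challenge a few knockouts first, agree humane endpoints, and check weight, pallor, posture and faecal blood closely on days 6–10, examining any casualty's gut. If mice are lost, we'll sample all groups on days 5–6, accepting that this shows only the early response. Keeping day 28 would then mean piloting a lower dose for both genotypes. Either way, survival gets reported beside the staining.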